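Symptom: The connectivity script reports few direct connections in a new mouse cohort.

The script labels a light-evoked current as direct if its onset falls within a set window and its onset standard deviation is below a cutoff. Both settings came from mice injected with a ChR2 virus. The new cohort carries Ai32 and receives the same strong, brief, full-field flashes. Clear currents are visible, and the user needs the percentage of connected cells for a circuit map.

Most people first loosen both settings, assuming that reporter responses are later and noisier. Relaxing the jitter cutoff can admit polysynaptic currents and inflate the connection rate. Reporter expression can add a nearly constant delay, which moves onsets out of the window without spreading them.

Remedy: Shift the window and keep the jitter cutoff.

1. Record an established monosynaptic connection in Ai32 slices under matching light and temperature.
2. Measure flash-to-current latency sweep by sweep, then obtain each cell's mean and standard deviation.
3. Subtract the viral mean for that connection from its Ai32 mean, and move both window edges by the difference.
4. Confirm that these reference cells pass the original jitter cutoff. This matters because similar jitter across routes has been examined only narrowly.
5. Rerun the script and recalculate the percentage. Matching latency with low jitter supports a direct connection.

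For cells that still fail on jitter, look for drift across sweeps and vary the light power before considering an indirect pathway. Sparse inputs and near-threshold flashes may behave differently.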